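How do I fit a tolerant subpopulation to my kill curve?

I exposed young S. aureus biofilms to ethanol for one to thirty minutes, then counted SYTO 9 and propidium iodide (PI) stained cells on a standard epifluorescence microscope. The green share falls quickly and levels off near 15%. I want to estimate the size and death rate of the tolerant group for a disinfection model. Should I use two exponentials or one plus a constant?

Your plateau consists of green dots whose interiors you haven't resolved. Damaged cells that apparently lack nucleic acids give PI nothing to bind, yet keep a SYTO 9 rim that PI cannot displace. They could mimic your tolerant group. Barring substantial extracellular PI staining, 15% is only an upper bound on survival.

Reports of this are mixed, so inspect your own green cells by structured illumination. At each time, recalculate the intact share as filled, PI-negative green cells over all cells, rings included. Fit a tolerant tail only if colony counts support one.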